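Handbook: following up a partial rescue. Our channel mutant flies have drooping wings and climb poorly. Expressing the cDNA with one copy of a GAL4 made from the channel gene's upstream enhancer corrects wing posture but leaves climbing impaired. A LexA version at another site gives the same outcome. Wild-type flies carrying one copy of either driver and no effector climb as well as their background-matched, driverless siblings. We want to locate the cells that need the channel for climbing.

A gene's own enhancer fragment can mask rescue when the construct causes the defect by itself. Here both drivers leave climbing normal at the rescue dose, so pursue missing cells as usual.

1. Compare driver expression with an endogenous reporter, because fragments often omit part of a gene's pattern.
2. Repeat the rescue with drivers covering the omitted cells, alongside routine controls, to see whether climbing returns.
3. If it stays poor, examine timing, dose, isoform and background, since reaching the right cells may not be enough.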